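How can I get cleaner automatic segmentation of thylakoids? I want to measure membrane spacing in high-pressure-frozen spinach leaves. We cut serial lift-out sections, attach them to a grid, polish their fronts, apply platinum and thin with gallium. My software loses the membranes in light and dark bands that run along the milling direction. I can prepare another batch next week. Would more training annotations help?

Fix the lamellae first, because those bands are probably curtains, or thickness streaks. Fresh sections have bare tops, whose roughness likely grooves the face during even gentle polishing and spoils its coating.

Next week, cap the attached sections' tops with organometallic platinum for about 20 seconds before polishing. Polish each leading face through that cap at 1 nA, coat the face for about 60 seconds, and then thin.

Success varies between labs, so check one lamella by cryo-TEM for continuous platinum and fainter bands before retraining your software.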